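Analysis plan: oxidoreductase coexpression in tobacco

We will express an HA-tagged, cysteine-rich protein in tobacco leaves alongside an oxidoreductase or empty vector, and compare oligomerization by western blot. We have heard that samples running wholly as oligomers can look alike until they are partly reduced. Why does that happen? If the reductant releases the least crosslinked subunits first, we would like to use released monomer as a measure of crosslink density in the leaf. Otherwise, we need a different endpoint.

Rationale and endpoint. When all the signal is oligomer, the oligomer fraction is at its ceiling and cannot separate samples. Why partial reduction can then expose a difference is unsettled. Early release of lightly crosslinked subunits is possible but has not been demonstrated. Crosslinking during extraction, together with unequal expression or loading, might also contribute. We therefore will not convert monomer signal into crosslink density. If reduction is needed, our endpoint will be oligomer remaining after treatment.

Pilot. Masking can occur with an overexpressed, very cysteine-rich protein, so we will check for it in our leaves.

1. We will lyse half of each sample with the thiol blocker N-ethylmaleimide (NEM) and half without, omitting all reductants. Our starting recipe, borrowed from E. coli preparations, is 100 mM at lysis and 50 mM in any washes, at pH 7.5.
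2. We will remove excess NEM, which consumes β-mercaptoethanol (β-ME), and treat aliquots with 0 or 4% final β-ME. We will leave them unboiled to avoid risking the oligomers.
3. We will run 10% SDS-PAGE, with untreated lanes well away from diffusing β-ME, and transfer the entire gel, wells included.

Decision rules. Blocking stays if NEM increases monomer. If blocked, non-reduced lanes contain both monomer and larger forms, we will compare those directly. If they contain only oligomer, we will try 4%, keeping it if it gives a mixture, lowering it if only monomer appears and raising it if only oligomer appears. If no dose shifts the signal, we will investigate aggregation.

Main comparison. Enzyme and empty-vector samples will be matched for target expression and loading, and treated at identical protein concentration, β-ME dose, time and temperature. We will calculate oligomer/(monomer + dimer + oligomer) for each lane and compare that fraction across preparations from independently infiltrated plants.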